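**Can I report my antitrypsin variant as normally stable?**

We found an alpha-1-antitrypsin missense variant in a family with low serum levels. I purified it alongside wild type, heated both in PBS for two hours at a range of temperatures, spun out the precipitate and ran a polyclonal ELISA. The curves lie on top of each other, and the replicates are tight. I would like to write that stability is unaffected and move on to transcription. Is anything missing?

You are missing a crowded condition. Antitrypsin is made in cells containing hundreds of grams of macromolecules per litre, where sticking together is more favourable than in PBS. A variant can track wild type in dilute solution and fall well behind when crowded, so your result could be a false negative.

Repeat the experiment with **both proteins, each with and without 30% Ficoll**. Wild type needs Ficoll too, because its curve may also move.

1. Bring each protein to 1 mg/ml in PBS, pH 7.4, with 0.1% polyethylene glycol. That trace of polymer does not crowd.
2. Make 40% (w/v) Ficoll 70 in the same buffer.
3. Combine 25 μl of protein with 75 μl of Ficoll stock or buffer. Use a positive-displacement pipette, as the stock is syrupy.
4. Heat all four sets together for two hours, at least in triplicate, leaving matching tubes at 4°C. Scout 37–70°C, then use 2°C steps around each drop.
5. Chill, spin at 10,000 × g for 20 minutes, and run your ELISA with medium-matched standards.

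Convert readings to percentages of the corresponding cold tubes and fit each midpoint, T50. Subtract wild type's T50 from the variant's to get ΔT50 in each medium. Report both, plus ΔT50(Ficoll) − ΔT50(PBS), with confidence intervals. If that last number is clearly negative, PBS was understating the variant's disadvantage.

Ficoll slows sedimentation, so confirm the result by diluting cooled samples to one low Ficoll concentration before spinning. Run native PAGE as well, since soluble multimers can mask epitopes. If your substitution introduces cysteine, compare reducing and non-reducing gels. Also measure elastase inhibition at 37°C, because room temperature can flatter a variant.

The evidence behind this approach is narrow, and your variant may prove normal in both media. If it does separate, try a Ficoll titration, dextran and sucrose before blaming crowding. Either way, you have measured irreversible damage to folded protein, which leaves folding in liver cells untested.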